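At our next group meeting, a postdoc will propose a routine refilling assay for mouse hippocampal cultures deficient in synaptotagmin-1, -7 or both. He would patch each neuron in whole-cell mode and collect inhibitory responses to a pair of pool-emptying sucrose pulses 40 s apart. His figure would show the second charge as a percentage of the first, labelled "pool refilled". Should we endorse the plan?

The customary percentage attributes all lost charge to missing vesicles, overlooking the recording itself. In these cultures, resistance between pipette and cell roughly doubles between pulses, which theory says will understate recovery.

He should cancel pipette capacitance and estimate resistance before each pulse as 5 mV divided by the peak current that such a step evokes. He should then compare genotypes for resistance rise and voltage error, meaning current times uncompensated resistance. Endorse the plan with those additions, treating the figure as rough "relative recovery" unless errors are trivial beside the driving force.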